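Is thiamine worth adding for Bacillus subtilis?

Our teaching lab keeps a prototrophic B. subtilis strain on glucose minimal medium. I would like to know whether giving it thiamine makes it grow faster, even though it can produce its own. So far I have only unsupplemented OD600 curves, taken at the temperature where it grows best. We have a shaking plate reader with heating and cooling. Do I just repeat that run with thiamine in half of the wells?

That alone could mislead you. Making a vitamin costs resources without necessarily limiting growth, and the advantage of a free supply can disappear at the best growth temperature. With biotin, Staphylococcus aureus can gain nothing at 37°C yet grow markedly faster at 30°C. Labs have had mixed results, and your organism and vitamin may behave differently, so find out directly.

1. Pilot cultures with and without thiamine below, at and above your strain's optimum. This is the step that matters most. Choose temperatures that still allow steady growth.

2. Prepare thiamine-free medium from defined ingredients in clean vessels, since traces can hide a difference. Streptavidin treatment removes biotin, but it will not remove thiamine.

3. Wash the starter and dilute it heavily to limit carryover. One wash and a starting OD600 of 0.0001 are reasonable first choices. Test any larger inoculum before relying on it.

4. Set up replicate wells of both conditions, plus blanks. Use a dose that fully supports a thiamine-requiring strain. A workable format is 500 µL per well in a shaken 48-well plate, read every 15 minutes.

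5. Include a thiamine synthesis mutant if you can get one. It should grow only in the supplemented wells.

6. Budget for the slower culture, using time = lag + doubling time × log2(target OD/starting OD). Going from 0.0001 to 0.1 takes about ten doublings, so a cool run may be long.

7. Plot ln(blank-corrected OD) against time and fit each curve's exponential stretch. The doubling time is ln2/slope. Repeat with fresh cultures, and quote the temperature and medium beside every value.

If the mutant behaves properly but your strain shows no difference, explore another temperature before starving the starter or deciding that thiamine is useless.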